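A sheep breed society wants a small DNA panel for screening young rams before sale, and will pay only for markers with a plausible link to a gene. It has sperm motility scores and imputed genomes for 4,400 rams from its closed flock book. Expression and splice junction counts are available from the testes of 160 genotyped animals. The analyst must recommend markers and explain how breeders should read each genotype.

The panel depends on finding the right genes, so start from how a variant acts. Let G count copies of an allele with frequency q. Each chromosome produces its own transcripts, making splicing roughly linear in G. If one working copy suffices, motility instead follows R, which is one when G = 2 and zero otherwise.

Under random mating, Cov(G,R) = 2q²(1−q), Var(G) = 2q(1−q) and Var(R) = q²(1−q²). Their squared correlation is therefore 2q/(1+q). At q = 0.1, additive testing loses roughly four fifths of the signal.

Yet G and R describe one haplotype. We can thus keep dosage weights w and insert recessive z-scores into S-PrediXcan: Z = Σ w·z·σ(variant)/σ(prediction), where σ denotes standard deviation.

Either allele might be recessive, so take z from the stronger of two mixed-model tests, 0/0/1 and sign-reversed 1/0/0. Wherever these beat additive testing, use them unthresholded here and in colocalization.

Selecting codings and borrowing dosage correlations make Z approximate, so check background inflation and require PP.H4 above 0.8. Nominate colocalized markers whose inclusion as covariates removes the peak, and plot motility by genotype before advising breeders.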